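A fluorescent reporter virus is meant to show you which cultured cells are infected. But when the virus fuses and kills those cells, some go dark while still attached to the dish. Score only the glowing ones, and you record the most advanced infections as no infection at all.

Now take tetramers, probes that count T cells by gripping their receptors. In tumors, after vaccination against a self antigen, they can miss cells that still answer in a cytokine test, probably because those impaired cells bind too weakly. In both examples, a cell in trouble stops showing what we count it by.

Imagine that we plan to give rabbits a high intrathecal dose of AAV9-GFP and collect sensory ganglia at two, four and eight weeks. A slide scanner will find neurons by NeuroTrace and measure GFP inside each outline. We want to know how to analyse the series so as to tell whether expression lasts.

Notice that one stain admits cells to the analysis, and that their health may change along the series. NeuroTrace corresponds to the viral glow or the tetramer, and heavily expressing neurons to the cells in trouble. If more of them fade with time, our curve will fall, and we may blame promoter silencing.

For rabbits, that is only a suspicion. In mice, however, three weeks after a high intrathecal dose, some of the greenest neurons lack NeuroTrace, perhaps because overexpression disturbs their ribosomes, and some neurons have given way to nodules of satellite cells.

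The virologist's problem is reversed here, because the reporter is what can rescue our count. So at every time point, follow the blinded outlining with a search of unsaturated GFP images. Add missed, nucleated, neuron-shaped positives to both numerator and denominator, and plot the curve with and without them. Then have neighbouring hematoxylin and eosin sections scored blind for nodules. Wherever lesions occur, label that point as a percentage of surviving neurons.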